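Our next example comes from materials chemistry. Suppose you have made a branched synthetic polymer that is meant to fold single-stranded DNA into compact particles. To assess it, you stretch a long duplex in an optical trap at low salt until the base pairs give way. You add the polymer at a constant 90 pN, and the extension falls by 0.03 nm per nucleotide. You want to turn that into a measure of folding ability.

The second strand was never taken away. It probably hangs slack from the tether, where a polymer with many binding arms might fasten it to the taut strand. Two strands sharing 90 pN each stretch less than one bearing it all, so the tether can shorten without folding.

How far? Fit your bare ssDNA curve with an extensible freely jointed chain, and subtract the extension at half the force from that at the full force. Typically, x(90) − x(45) is about 0.61 − 0.56, or 0.05 nm per nucleotide. Your 0.03 could therefore be partial coupling. This assumes that one strand initially bore the load, so it would not hold for the base-paired S-DNA favoured by higher salt.

We do not yet know whether this polymer bridges strands. To find out, hold one strand by both ends, remove the other with exonuclease, and check the bare elasticity. Repeat at 90 pN in the same buffer, confirming comparable occupancy. Shortening that disappears depended on the complement. Then lower the force in stages, and judge folding from what the lone strand does.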